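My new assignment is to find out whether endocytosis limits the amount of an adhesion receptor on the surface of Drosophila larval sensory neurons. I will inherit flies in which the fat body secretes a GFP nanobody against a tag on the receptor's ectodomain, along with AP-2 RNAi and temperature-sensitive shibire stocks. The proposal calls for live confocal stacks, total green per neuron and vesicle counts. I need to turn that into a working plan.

A nanobody that is always present can follow the receptor indoors, so green tells me only that receptor is or has been exposed. In C. elegans PVD neurons, chronic AP-2 loss dims the equivalent DMA-1 reporter. Internalized label probably supplies most of that signal, but reduced expression, delivery or nanobody supply could be responsible. I should watch for dimming in flies without assuming it.

I will start with an endogenous tag, since excess receptor can go to the wrong place, as DMA-1 does. A cytoplasmic red tag will let me separate red-only biosynthetic receptor from doubly labeled receptor that has surfaced.

My priority is locating the green. I will image controls, knockdowns and larvae without the ectodomain tag under the same settings, with Rab7 in a third color, and add up punctate and diffuse signal separately. A large endosomal share would rule out using brightness as surface abundance. Green elsewhere could still be internal. I will also compare red levels, cell-body retention and nanobody secretion. Only if those match will I take selective loss of endosomal green as support for reduced uptake.

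Next I will warm shibire and control larvae together. Four hours at 32°C is workable in worms, but I must establish the timing for flies. I will count axons and dendrites separately. Vanishing puncta would favor endocytic origin, while lingering ones wouldn't refute it, as fly cells can take up GPI-anchored GFP despite dynamin inhibition. If they linger, I will verify the block and turn to the two colors, endosome markers and AP-2 RNAi.

Is this sure to work? No. These checks can support an uptake defect without proving it, and some vesicles may remain unexplained. They also won't convert total green into a surface measurement. For that, I will label intact neurons from larvae lacking the secreted nanobody at 4°C, confirm that the label has access, wash and fix cold, and base my surface comparison on those samples.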